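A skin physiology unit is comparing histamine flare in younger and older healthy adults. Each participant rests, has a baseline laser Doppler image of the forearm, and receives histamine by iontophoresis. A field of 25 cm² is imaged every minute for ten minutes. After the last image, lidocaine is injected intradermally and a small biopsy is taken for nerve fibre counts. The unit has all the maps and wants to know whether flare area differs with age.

Each pixel reflects resting perfusion together with the effects of whatever has already been done to that skin. The analysis follows from listing those contributions.

1. Begin with the resting signal. For each site, calculate the mean m and standard deviation s of the baseline pixels. Few resting pixels exceed T = m + 2s, so T serves as that site's threshold.

2. Convert the response to an area. Noise tends to scatter, whereas flare spreads outward from the stimulus. Count the N contiguous pixels above T around the histamine site. With pixel area a, the flare area is A = N × a.

3. Ask what contributes to A. An injection given before imaging can raise flow without causing itch or wheal. About 3 cm² follows 100 µl of intradermal saline, and including 1 mg of furosemide approximately doubles that. An injected pretreatment must therefore be imaged alone, and its excess over saline subtracted from the corresponding excess under challenge. These sizes are uncertain and not consistent across laboratories, so anyone using that design should verify them with unchallenged sites.

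4. Check the order of events. Here the lidocaine enters the skin after the final image. It cannot have contributed to any recorded pixel, so there is no injection term to estimate and no need for lidocaine-only sites. A is the response to the histamine iontophoresis.

5. Reduce each person's series to one value chosen in advance, such as the largest A during the ten minutes. Successive images from one person are not independent observations.

6. Calculate D = mean area in older adults − mean area in younger adults. Its standard error is √(v₁/n₁ + v₂/n₂), where v is each group's sample variance and n its size.

Report D with a Welch confidence interval. The standard comparison of two groups answers the unit's question.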